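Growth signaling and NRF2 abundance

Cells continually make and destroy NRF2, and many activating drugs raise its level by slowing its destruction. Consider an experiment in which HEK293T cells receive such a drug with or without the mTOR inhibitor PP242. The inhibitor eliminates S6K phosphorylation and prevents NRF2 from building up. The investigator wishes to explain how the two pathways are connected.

A specialist would notice that everything rests on PP242. Torin1, rapamycin and starvation can all inhibit mTORC1 in these cells without preventing induction, so rapid NRF2 turnover does not imply dependence on mTORC1. Findings vary among laboratories and should be checked with the activator at hand. Before proposing a mechanism, compare induction under all four treatments with vehicle. Give most weight to Torin1, a distinct active-site inhibitor, dosed to suppress phospho-S6K and phospho-4E-BP1 as strongly as PP242. If both drugs block induction, test mTOR genetically. If only PP242 does, another target is probably responsible.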